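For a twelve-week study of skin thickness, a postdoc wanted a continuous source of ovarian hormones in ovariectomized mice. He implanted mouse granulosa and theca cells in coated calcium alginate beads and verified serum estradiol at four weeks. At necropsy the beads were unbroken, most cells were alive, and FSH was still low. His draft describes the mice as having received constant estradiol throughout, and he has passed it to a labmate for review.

Constant exposure has not been shown. In rats, similar implants can deliver progressively less estradiol after about six to eight weeks despite living cells, unchanged progesterone and low gonadotropins. Findings vary among laboratories, and mice need their own check. He should assay any banked serum and obtain weekly estradiol through day 90 in the next cohort, staggering bleeds if necessary. An isolated fall would point toward the gel, perhaps calcification, ahead of luteinization. He should then stain for mineral and test strontium gelation, a tentative fix, against calcium.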